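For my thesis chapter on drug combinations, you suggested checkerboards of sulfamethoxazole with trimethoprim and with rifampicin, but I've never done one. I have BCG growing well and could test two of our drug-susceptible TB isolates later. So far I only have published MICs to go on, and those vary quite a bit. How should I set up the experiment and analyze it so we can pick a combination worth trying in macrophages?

Measure your own BCG MICs first, then center the checkerboards on those. Try twofold dilutions down from 256 µg/mL for sulfamethoxazole and trimethoprim, and 1 µg/mL for rifampicin.

- In 96-well plates, cross seven twofold concentrations of each drug, from 4× to 1/16× MIC. Include each drug alone, vehicle controls and sterile medium.
- Use 200 µL of 7H9 with OADC per well, with DMSO constant at 1% or less. Keep the inoculum near 10^5 CFU/mL, since heavy inocula mask sulfonamide activity.
- Incubate in bags at 37°C for seven days, add 30 µL of 0.02% resazurin, and read 24 to 48 hours later, using 90% inhibition throughout.
- For wells along the inhibition boundary, divide each drug's concentration by its MIC alone and add the two fractions. This FIC index indicates synergy at 0.5 or below, antagonism above 4, and no interaction between. Report the minimum and maximum from three independent runs.

Trimethoprim is weak against BCG and TB, so it may never reach an MIC. If so, use the highest tested concentration and report the index as an upper bound, or analyze percentage inhibition by Bliss independence.

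Choose the pair that reproducibly inhibits at clinically achievable concentrations, even without formal synergy. Confirm it by CFU counts, repeat with both TB isolates at BSL-3, and check toxicity in uninfected macrophages before infecting.

Macrophages appear to supply vitamin B12, which 7H9 lacks. In TB with defective MetH (a methionine synthase), B12 represses the backup MetE, trapping folate and increasing sulfonamide susceptibility. So measure your isolates' sulfamethoxazole MICs with and without 1 µM B12, each with drug-free controls. If one drops sharply, run its checkerboards with B12 and confirm your pair in MetH-intact H37Rv.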